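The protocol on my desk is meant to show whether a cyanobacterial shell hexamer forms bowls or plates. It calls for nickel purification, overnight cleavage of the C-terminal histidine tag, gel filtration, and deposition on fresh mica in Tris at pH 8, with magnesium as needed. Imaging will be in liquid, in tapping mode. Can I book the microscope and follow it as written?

Nothing here separates a bendable object from the plane that carries it. A thin, weakly bonded layer gains contact by lying down, and may give up its preferred form to do so.

Without its cationic tag, this hexamer may not stay on mica, so I'd probably find myself adding the magnesium and more protein. That can produce flat sheets, most likely because they stick directly to the surface. I could get plates whichever answer was true.

I'll skip the cleavage and let the tag and linker serve as a flexible mooring. The Tris goes too: pH 6.5 helps the histidines bind, and extended curved carboxysome mosaics need phosphate or a sulfonate such as MES. I'll deposit 50–100 ng without divalent cations, lowering the pH by half a unit if the mica stays empty. Then I'll look for raised rims on isolated islands, where crowding is an unlikely explanation.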